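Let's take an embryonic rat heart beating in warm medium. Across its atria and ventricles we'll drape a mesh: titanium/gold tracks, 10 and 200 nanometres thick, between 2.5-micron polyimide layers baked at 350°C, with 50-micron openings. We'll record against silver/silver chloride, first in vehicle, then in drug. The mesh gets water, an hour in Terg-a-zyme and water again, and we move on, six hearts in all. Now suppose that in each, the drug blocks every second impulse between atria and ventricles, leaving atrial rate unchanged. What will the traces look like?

Each electrode mainly sees the tissue beneath it. In vehicle, we get a deflection at the atrial sites and then, after the conduction delay, a usually larger one at the ventricular sites, one for one.

Might reuse and washing crack a track and imitate dropped beats? Cured polyimide and gold tolerate mild enzymatic detergent well, and the metal lies midway between the layers, where bending barely strains it. Six rounds should do little. Besides, each heart has its own vehicle recording, and a broken track would give us a dead or noisy channel, with no reason to lose alternate beats only in drug.

So in all six hearts we see atrial deflections continuing at their original rate, with a ventricular deflection following only every second one. Ventricular sites may pick up a faint atrial signal in the gaps. If the atria beat 160 times a minute, the ventricles beat 80, regularly and at twice their former spacing: a 2:1 atrioventricular block.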